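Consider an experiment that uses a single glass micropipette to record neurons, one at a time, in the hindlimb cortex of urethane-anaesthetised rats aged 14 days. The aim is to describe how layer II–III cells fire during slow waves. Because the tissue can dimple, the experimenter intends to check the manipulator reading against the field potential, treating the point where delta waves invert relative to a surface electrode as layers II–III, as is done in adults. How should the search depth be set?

The inversion identifies a layer only for the age and preparation in which it has been checked. In adult hindlimb cortex under urethane, a descending pipette meets an abrupt inversion after about 400 µm, in layers II–III. In a rat of 14–16 days, it must travel a further 350–500 µm, and the inversion comes in layers IV–V. An experimenter who trusts the field potential over the manipulator will blame the extra travel on dimpling and collect middle-layer neurons under a superficial label. Expecting a shallower inversion in a smaller brain only widens the discrepancy.

A single pipette is poorly suited to discovering this, because the juvenile waves turn over gradually, sometimes almost imperceptibly, and each depth is sampled at a different moment. The landmark is better established beforehand with simultaneous recordings.

First, set aside two or three animals matched to the experiment in age, cortical area and anaesthetic state. Second, coat a linear probe with dye and insert it so that its contacts cover the entire cortex, placing the reference far away, for example in the neck muscle. Third, determine the polarity of the dominant delta waves at each contact and note the distance from the pia to the change of sign, which should be sought initially between 750 and 900 µm. Fourth, recover the track in stained sections, adjust distances for shrinkage, and note both the layer containing the inversion and the boundaries of layers II–III.

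When the inversion is too diffuse to locate, the sections still provide the boundaries. The probe data offer a second guide, since the principal upper-layer gamma component has much the same depth distribution as in adults. It is recovered by band-passing at 20–80 Hz and applying independent component analysis.

For the present experiment, the search is confined to the histologically determined range of layers II–III, and a pipette that reaches the delta inversion is withdrawn as having gone too deep.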